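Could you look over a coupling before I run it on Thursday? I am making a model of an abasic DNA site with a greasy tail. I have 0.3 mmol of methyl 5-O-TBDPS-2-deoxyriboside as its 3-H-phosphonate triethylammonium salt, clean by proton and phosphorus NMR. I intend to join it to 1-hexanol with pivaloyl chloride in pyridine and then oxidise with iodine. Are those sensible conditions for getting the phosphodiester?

A quick verdict based on the words "silyl-protected deoxy sugar" would wrongly reject pyridine and cost you a day. That solvent causes trouble when a reactive sugar carries its H-phosphonate at the anomeric carbon. There, pyridine can displace the activated phosphorus group to give an N-glycosyl pyridinium salt, which justifies a much slower reaction in 2,6-lutidine. Your phosphorus is on O-3, and the anomeric position is a methyl glycoside, so go ahead as planned.

Dry the salt by co-evaporation with anhydrous pyridine, then dissolve it in about 3 mL of the same solvent with a modest excess of hexanol. Add roughly three equivalents of pivaloyl chloride at room temperature. Coupling should take minutes, which you can confirm by ³¹P NMR on an aliquot.

Next, add 1.5 equivalents of iodine in 50:1 pyridine/water. Once the H-phosphonate diester has been consumed, quench with thiosulfate and extract into chloroform. Purify on silica with methanol in chloroform containing 1% triethylamine, and wash with triethylammonium bicarbonate to obtain the salt.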